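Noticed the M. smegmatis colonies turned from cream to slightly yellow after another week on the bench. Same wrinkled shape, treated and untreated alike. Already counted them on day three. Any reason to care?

No, that's normal. M. smegmatis colonies commonly go from cream to pale yellow as they age, and an extra week on the bench in the light is plenty of time for some carotenoid pigment to build up. The unchanged wrinkled shape fits ordinary aging, and seeing the same color on treated and untreated plates gives you no reason to suspect a drug effect.

Your day three counts stand. That's a standard time to read M. smegmatis, and pigment appearing afterward doesn't change how many colonies grew. There's no need to repeat the experiment or run a purity check over the color alone.

If you still have the plates, the one thing worth a glance is whether the treated ones have gained any small colonies since you counted. Drug-stressed cells sometimes recover slowly, so an early count can overstate killing. If the numbers are about the same, you're done. If there are clearly more, record them separately as a late count, and next time read all the plates at both day three and day five. Dotting each colony on the base of the plate as you count makes newcomers easy to spot.

Otherwise, note the color in your notebook and put the plates in the biohazard waste. Start your next culture from a fresh streak of the frozen stock, since cells from old colonies can lag and give a less consistent inoculum. Any plates you want to keep for reference in future will hold for a couple of weeks sealed and inverted at 4°C.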